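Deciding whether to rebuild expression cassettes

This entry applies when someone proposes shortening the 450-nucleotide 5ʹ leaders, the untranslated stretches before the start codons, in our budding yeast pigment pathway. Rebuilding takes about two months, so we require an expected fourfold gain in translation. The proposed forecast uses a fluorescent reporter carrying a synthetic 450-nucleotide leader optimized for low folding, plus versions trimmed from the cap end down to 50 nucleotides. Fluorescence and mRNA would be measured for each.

The trimmed reporters each begin with different nucleotides, and their parent is screened only for folding. In budding yeast reporters, a tenfold extension from 50 nucleotides lowers translation roughly eightfold or roughly twofold according to design. Our threshold lies between those figures.

1. Exclude known repressive cytosine-rich motifs and give every leader the same first 50 nucleotides. Together these measures give the smaller decline.
2. Extend at the leader's 3ʹ end, preserving the start codon context. Check each complete mRNA for folding and each leader for upstream start codons, since both can reduce output.
3. Design another motif-free 450-nucleotide leader from scratch, sharing only the fixed ends. Compare fluorescence per mRNA, because a difference at equal length exposes a sequence contribution.
4. If they disagree, redesign and repeat. If they agree, vary any shared bias, such as adenine richness, at constant length, since even twofold may not reflect length alone.
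5. Divide the shortest leader's output by the longest's. Approve rebuilding on grounds of length only if this checked ratio reaches four.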